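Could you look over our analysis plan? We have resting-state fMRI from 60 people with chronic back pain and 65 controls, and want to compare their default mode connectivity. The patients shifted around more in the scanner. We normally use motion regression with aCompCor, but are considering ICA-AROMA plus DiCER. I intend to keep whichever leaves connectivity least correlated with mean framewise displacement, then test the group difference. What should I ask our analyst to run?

Ask for about ten independent runs of the whole AROMA and DiCER branch, each taken through to the group comparison. Your aCompCor branch is deterministic, so once is enough there.

The reason is that ICA begins from a random guess. Another guess changes what gets removed, and DiCER enlarges that change because it learns its regressors from the leftovers. Even with 125 people, the average motion correlation can move by around a tenth, so one run could pick your pipeline by luck. Setting a seed just makes that luck repeatable.

Here is what to send your analyst.

1. Use identical participants, minimally preprocessed images, parcels and DiCER settings throughout.
2. Give every AROMA run a new, documented seed. Compare component maps to make sure nothing was reused from a cache.
3. Redo tissue regression, DiCER, filtering and connectivity within each run, estimating all regressors anew. Never merge connectivity across runs before scoring.
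4. Within each run, correlate every connection with mean displacement across people. This is QC-FC. Save its signed mean and median absolute value, since positive and negative connections can offset each other.
5. Present the average, lowest and highest value of both scores. Their algorithmic standard error is s/√K for K runs with standard deviation s. Keep going until it is well below the difference between pipelines.
6. If aCompCor sits between the lowest and highest values, say that the winner varies by run. Separately, obtain a sampling interval from a paired participant bootstrap of the run-averaged difference.
7. Examine one to five DiCER iterations. For each run, check the Spearman correlation between QC-FC and connection length, and measure how well known networks survive.

Finally, report the patient-control effect with its range over runs. I can't tell you how much it will move, because the evidence is narrow and your own reruns are the best guide.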